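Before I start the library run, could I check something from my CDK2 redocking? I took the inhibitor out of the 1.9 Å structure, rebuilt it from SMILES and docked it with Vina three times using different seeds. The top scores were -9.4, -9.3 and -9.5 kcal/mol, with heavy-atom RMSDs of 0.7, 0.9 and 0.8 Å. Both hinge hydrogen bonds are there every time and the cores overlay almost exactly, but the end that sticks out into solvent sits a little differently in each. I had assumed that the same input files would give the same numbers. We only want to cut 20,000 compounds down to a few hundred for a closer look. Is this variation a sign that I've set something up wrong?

No, your setup looks fine. Vina's search is stochastic, so different seeds give slightly different answers, and a spread of 0.2 kcal/mol is tiny beside the scoring function's error of roughly 2 to 3 kcal/mol. Your RMSDs are well inside the usual 2 Å criterion, and you recovered both hinge bonds from a rebuilt ligand. The solvent-exposed end moves because it has few contacts to hold it in place.

Go ahead with the same receptor, box and ligand preparation. One run per compound is enough for this cut, at the exhaustiveness you just used (the default of 8 is usually adequate). Set an explicit seed and record it with the Vina version so you can reproduce the run.

It's worth mixing in 20 to 50 known CDK2 inhibitors, since redocking tests the pose and these will show whether actives also rise up the ranking.

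When you make the cut, treat scores within a few tenths as ties. I'd keep about the top 1,000, filter for a hinge hydrogen bond, then cluster down to your few hundred. Vina favours larger molecules, so pick from several size ranges to avoid losing small, efficient binders.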